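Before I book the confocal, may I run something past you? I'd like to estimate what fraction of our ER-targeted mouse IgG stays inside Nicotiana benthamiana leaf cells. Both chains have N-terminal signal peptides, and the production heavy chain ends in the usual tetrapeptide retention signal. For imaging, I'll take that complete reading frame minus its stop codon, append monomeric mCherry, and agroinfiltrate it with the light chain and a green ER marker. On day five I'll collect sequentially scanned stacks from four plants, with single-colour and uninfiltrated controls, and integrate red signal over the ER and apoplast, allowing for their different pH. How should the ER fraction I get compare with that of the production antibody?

The thing I notice is where your retention signal ends up. KDEL or HDEL must sit at the extreme C terminus for the receptor to recognize it and retrieve the protein from the Golgi. Removing the stop codon and appending mCherry puts those four residues inside the fusion, where they won't work.

Could the tag's bulk also upset assembly? A monomeric tag after the Fc is usually tolerated, so I wouldn't expect much from size alone. Losing retrieval is the real problem. Assembled fusion will largely be secreted, and mCherry will remain visible in the apoplast. You'll still see some ER signal from chains folding or in transit, but the production antibody should be mostly retained there.

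So your ER fraction will probably be much lower than the production antibody's, and pH correction won't repair that. Rebuild it as heavy chain–mCherry–KDEL (or HDEL, to match production), followed by the stop codon, before booking. The current design could serve as your secreted control.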